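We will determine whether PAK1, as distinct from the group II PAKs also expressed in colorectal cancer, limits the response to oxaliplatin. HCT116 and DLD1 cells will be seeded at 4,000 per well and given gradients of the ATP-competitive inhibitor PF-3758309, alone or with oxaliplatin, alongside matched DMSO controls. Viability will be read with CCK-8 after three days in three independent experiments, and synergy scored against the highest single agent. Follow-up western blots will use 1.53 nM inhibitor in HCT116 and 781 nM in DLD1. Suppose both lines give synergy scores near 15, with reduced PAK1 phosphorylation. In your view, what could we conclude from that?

I'll start with what the inhibitor does besides inhibiting PAK1. PF-3758309 was developed against PAK4 and inhibits both PAK groups with broadly similar nanomolar potency. A dose that engages PAK1 should therefore engage group II PAKs too, which defeats the intended distinction. At 781 nM, roughly 500 times the HCT116 dose, unrelated kinases are also plausible targets. Efflux might lower DLD1's internal exposure, but it wouldn't create selectivity. Reduced PAK1 phosphorylation fits target engagement without showing what caused the growth effect.

DMSO can react with platinum drugs, and vehicle controls wouldn't reveal that, but I expect little effect at final culture dilutions if the oxaliplatin stock is aqueous.

CCK-8 reports metabolic reduction, so arrest and death both lower it. Moreover, two independent drugs each leaving 70% viability would together leave 49%, scoring 21 against the highest single agent. A score of 15 needs no sensitisation.

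I could conclude that the combination lowers the viability signal more than either drug alone in both lines, alongside reduced PAK1 phosphorylation. I couldn't conclude that PAK1 specifically limits the oxaliplatin response. For that, I'd test oxaliplatin after PAK1 knockout or knockdown with rescue, compare PAK4 depletion, add a PAK1-selective inhibitor such as NVS-PAK1-1, and rescore against Bliss or Loewe.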